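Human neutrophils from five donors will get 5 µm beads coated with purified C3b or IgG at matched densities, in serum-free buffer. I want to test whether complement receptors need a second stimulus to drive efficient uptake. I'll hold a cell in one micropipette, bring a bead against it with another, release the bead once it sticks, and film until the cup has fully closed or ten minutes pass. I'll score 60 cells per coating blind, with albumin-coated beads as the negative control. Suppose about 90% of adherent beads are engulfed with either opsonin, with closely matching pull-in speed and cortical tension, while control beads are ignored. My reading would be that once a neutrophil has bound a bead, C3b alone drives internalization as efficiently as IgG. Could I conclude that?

The proposal compares uptake after adhesion, so differences in capture would not undermine the claim. Matched densities and blind scoring make the comparison fair, and although 90% engulfment is near the ceiling, matching pull-in speeds would argue against a large hidden difference at this density.

The harder word is "alone." Micropipette manipulation suits the study of engulfment mechanics, where modest activation by handling need not spoil the answer. Here, the absence of activation is the very thing being claimed. Serum-free buffer removes serum-derived stimuli, but every scored cell has been isolated, deformed by suction and pressed against a bead. Neutrophils respond to mechanical stress, and priming can mobilize complement receptors and make them competent for uptake. The assay could therefore supply the second stimulus itself.

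Would the controls reveal this? Albumin beads lack an opsonin, so a primed cell could still ignore them. IgG uptake needs no priming and should proceed either way. Matching cortical tensions compare cells handled identically, and five donors repeat that handling five times. The anticipated results are thus expected both if C3b suffices and if it needs help that the procedure provides.

The coating could also supply help. If the C3b is plasma-derived, traces of IgG could engage Fc receptors, which would also explain such similar mechanics.

The data would show equally efficient uptake by pipette-held neutrophils, but would not establish that C3b acts alone. Before accepting that claim, I would request a pipette-free comparison of the same beads in minimally handled, suspended cells, with and without deliberate priming, scoring the fraction of bound beads internalized. I would also request an Fc receptor blockade condition in that assay. If unprimed C3b uptake still matches IgG uptake and survives blockade, the conclusion would be well supported.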